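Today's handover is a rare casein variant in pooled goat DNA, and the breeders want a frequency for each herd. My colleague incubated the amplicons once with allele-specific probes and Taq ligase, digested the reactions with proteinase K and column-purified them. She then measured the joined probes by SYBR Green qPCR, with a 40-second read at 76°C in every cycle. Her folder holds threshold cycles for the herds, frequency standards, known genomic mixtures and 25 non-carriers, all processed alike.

Calibrating against the standards and non-carriers is the main job, so I will start by fitting Ct = a + b × log10(frequency). With non-carrier mean m and standard deviation s, my limits are 10^((m − k × s − a)/b), taking k as 3 for detection and 10 for quantification.

Does that long read need attention? It would in a dye-based ligase chain reaction, where active ligase shares the tube with probes through every fluorescence hold. False joining is thought to continue there even above the probe Tms, which is why those holds should be as brief as the cycler permits. Here the ligase was digested and washed away before the qPCR began. Nothing is left to ligate probes at 76°C, and any misjoining from the single incubation is already reflected in the non-carriers.

I will keep the programme and use the existing data. The genomic mixtures should give a slope near one and an intercept near zero when I regress estimated on true log frequency. If they do, each herd gets 10^((Ct − a)/b), with values below either limit labelled accordingly.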